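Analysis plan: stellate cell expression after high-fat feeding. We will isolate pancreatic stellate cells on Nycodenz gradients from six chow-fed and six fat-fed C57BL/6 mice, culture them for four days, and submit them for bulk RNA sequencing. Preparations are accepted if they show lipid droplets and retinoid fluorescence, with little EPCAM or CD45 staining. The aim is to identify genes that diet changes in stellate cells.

Each library averages whatever cells band together in the gradient, which can include mesothelium from the pancreatic surface. It can make up roughly a third of a preparation that meets our acceptance criteria, so an apparent diet effect could reflect composition. Evidence for that fraction is thin, and we will measure our own.

1. On day four, we will co-stain each preparation for SCA1 (fibroblasts) and GPM6A (mesothelium), scoring both against all nuclei.
2. We will compare mesothelial Msln and Upk1b with fibroblast Dpt and Ly6a by qPCR.
3. If mesothelium is appreciable, we will sort both diet groups for retinoid-positive, SCA1-positive cells lacking F4/80, CD31 and CD45.
4. We will then repeat both assays, provisionally requiring at least 90% SCA1-positive cells, under 5% GPM6A-positive cells, sharply reduced Msln and Upk1b, and retained Dpt. Comparing Acta2 with unsorted cultures will test for activation by sorting.

Libraries with substantial Msln and Upk1b will be reported as mixtures, and their differences will not be attributed to stellate cells alone.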